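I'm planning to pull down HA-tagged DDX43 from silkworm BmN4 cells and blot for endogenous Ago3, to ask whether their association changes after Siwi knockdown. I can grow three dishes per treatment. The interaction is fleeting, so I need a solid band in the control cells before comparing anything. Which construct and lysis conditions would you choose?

Use wild-type DDX43, and lyse and wash with 1 mM EDTA replacing magnesium, adding no ATP. That improves Ago3 recovery. Avoid copying Vasa's motif II E→Q trap. Although it makes DDX43 lock onto RNA in ATP, it yields less Ago3 than wild type from unsupplemented lysate.

Since helicase partners can either depend on nucleotide or be released by it, first split your control cells among EDTA, magnesium alone, and magnesium with ATP or AMP-PNP. Do the knockdown comparison in whichever gives the most Ago3 above its IgG control per recovered DDX43.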